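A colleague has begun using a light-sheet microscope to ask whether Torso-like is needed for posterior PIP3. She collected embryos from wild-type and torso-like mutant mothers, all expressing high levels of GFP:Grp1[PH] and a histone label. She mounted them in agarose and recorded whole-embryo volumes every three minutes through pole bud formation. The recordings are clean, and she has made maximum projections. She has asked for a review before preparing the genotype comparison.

Most people would start by drawing pole and trunk regions on those projections. That could give an answer with the wrong sign. Without Torso-like, Torso is not activated, yet this abundant sensor can still collect at the poles, and loss of Torso signaling can even enlarge the bright area. Other phosphoinositides, membrane folds or Torso-independent PIP3 might be responsible. The cause is unsettled, but changing microscopes removes none of them.

Her frame interval is also too long. Wild-type buds already lose Torso through Germ cell-less, so the remaining difference is modest and can be missed by sampling a couple of minutes before metaphase. I recommend recording again as follows.

1. Capture the posterior 20 µm at 1 µm spacing every 30 seconds. If the light sheet cannot resolve bud rims, glue embryos posterior down on a coverslip and use a confocal with a 60× oil lens.
2. Call cycle 10 metaphase time zero, and include the previous 300 seconds.
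3. Build three-dimensional masks of single buds and their nuclei.
4. Erode each bud and remove the nucleus to obtain cytoplasm. Subtract the eroded mask from a dilated one to obtain a shell spanning the rim.
5. Retain shell pixels exceeding 105% of mean perinuclear cytoplasm.
6. Calculate mean shell over mean cytoplasm from raw values, then average across each embryo's buds at every frame.
7. Display all time points, and run a Mann–Whitney test on embryos at time zero, fixed in advance.

She should add gcl mutants as a high-PIP3 reference and avoid gcl heterozygotes as a baseline, because their ratios are elevated. A parallel change in a PIP2 sensor would point toward geometry. She should also try other cutoffs, since selecting bright pixels can compress differences.

The ratios remain relative, and the timing rests on limited work with torso mutants. A separate pilot should confirm it for torso-like on her instrument.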